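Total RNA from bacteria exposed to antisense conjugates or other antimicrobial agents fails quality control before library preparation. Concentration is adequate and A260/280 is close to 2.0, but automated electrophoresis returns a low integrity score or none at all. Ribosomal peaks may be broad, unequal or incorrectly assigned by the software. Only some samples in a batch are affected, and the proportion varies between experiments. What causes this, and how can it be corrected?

The likeliest cause is degradation during harvest or extraction, which A260/280 cannot detect. Treatment can also damage rRNA, and software can misread intact bacterial RNA.

Inspect the traces first. Smearing scattered across treatments and controls suggests handling, so stabilise cultures immediately with RNAprotect or cold phenol in ethanol and extract smaller batches. Degradation that follows dose suggests dying cells, so lower the dose or harvest after 10 to 15 minutes.

Sharp but misassigned peaks call for the prokaryotic assay setting and manual reassignment. For broad peaks, treat with DNase, clean up, dilute into range and rerun after two minutes at 70 °C.

Hot formamide extraction can shift rRNA bands from Salmonella treated with Tat-PNA, despite column cleanup, which might confuse scoring. If failures follow Tat-PNA, including scrambled controls, split a treated culture and compare with lysozyme lysis using the same columns.

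Some bacteria, including Salmonella, naturally fragment their 23S rRNA. For these, or unavoidable treatment damage, agree acceptance by trace with the facility and use rRNA depletion with random priming.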